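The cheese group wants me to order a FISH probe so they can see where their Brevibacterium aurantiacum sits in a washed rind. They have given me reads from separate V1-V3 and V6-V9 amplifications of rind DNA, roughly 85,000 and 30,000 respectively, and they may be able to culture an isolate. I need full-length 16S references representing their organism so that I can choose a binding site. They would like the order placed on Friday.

The probe can only be as good as my reference list. Spurious entries could make me reject a useful site or target one that their organism lacks.

I can't assume that a joint reconstruction gives the tightest list. A mixture model such as SMURF expects equal contributions from a reference across the regions it amplifies. When PCR overproduces one region, references predicted to amplify only there can absorb the excess, while read errors lend support to close relatives. Combining usually helps overall, but many individual species do better with one region. I need to find out which holds here.

First, I'll build the database for our primers and read length, permitting two mismatches per primer.

Next, I'll drop reads below 0.01% of their region's total and exclude references that match a region's primers perfectly but have no reads there. If the organism is rare, the shallower V6-V9 library could eliminate it, so I'll watch for that.

Then comes the essential part. I'll reconstruct the entire rind community from V1-V3, from V6-V9, and from both, under the same settings.

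In each result, I'll gather every group classified as B. aurantiacum, because divergent gene copies or errors can scatter one organism across several. I'll apportion each group's frequency equally to its members and normalize within the species, giving p. Ambiguity is exp(−Σ p ln p), so four equally weighted references would score four.

The lowest-scoring run supplies my working list, and all three scores go in my report. If the joint run loses, I'll compare the species' counts between regions and look for added references that amplify in just one.

Picking the narrowest run isn't a validated rule, and the real sequence may be missing from the database. Before ordering, I'll check the candidates against both libraries and request a full-length Sanger sequence if the isolate grows. Then I'll choose a site shared by the supported references.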